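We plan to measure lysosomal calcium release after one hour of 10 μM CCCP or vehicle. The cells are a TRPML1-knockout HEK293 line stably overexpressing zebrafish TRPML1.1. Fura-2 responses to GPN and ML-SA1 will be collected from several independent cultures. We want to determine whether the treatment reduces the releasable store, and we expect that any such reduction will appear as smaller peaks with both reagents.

A smaller store can accompany a larger ML-SA1 peak when sustained ROS exposure sensitizes mammalian TRPML1. Increased opening then outweighs partial depletion, even with overexpression, and the diverging probes suggest tonic activity. These cells, however, lack their own TRPML1 and carry zebrafish TRPML1.1, which responds to agonists but not oxidants. That mechanism is absent, so the ordinary expectation stands: less stored calcium should give a smaller agonist response.

The analysis will proceed as follows.

1. We will choose a submaximal ML-SA1 concentration using vehicle-treated cells and hold it constant. Dye loading and acquisition settings will be matched across groups.
2. Each culture will supply four sister coverslips, covering both pretreatments and both probes. Recordings will use Ca²⁺-free solution with 1 mM EGTA to exclude influx.
3. We will correct for background, calculate the 340/380 ratio, and subtract each cell's prestimulus baseline from its peak. Detached or poorly loaded cells will be excluded by criteria fixed beforehand.
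4. We will average cells within each coverslip and divide the CCCP value by the matching vehicle value for each probe. Ratios will be reported with confidence intervals, using independent cultures as replicates.
5. A decrease with both probes will be read as a reduced releasable store. Ratios near one will mean that no change was detected. A decrease with ML-SA1 alone will prompt a check for channel inhibition or lower expression.
6. We will check lysosomal pH and the effect of acute CCCP addition before assigning a cause to any change. Unaltered LysoTracker staining will not be taken to exclude a modest pH shift.

The report will note that cytosolic signals estimate luminal content indirectly and that GPN can also release ER calcium. No allowance for oxidant sensitization is needed.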